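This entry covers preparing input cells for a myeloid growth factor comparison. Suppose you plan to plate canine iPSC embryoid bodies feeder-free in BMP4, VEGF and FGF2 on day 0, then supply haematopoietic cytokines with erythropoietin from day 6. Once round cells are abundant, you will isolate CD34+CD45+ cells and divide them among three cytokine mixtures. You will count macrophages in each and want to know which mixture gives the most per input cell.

Collect the input cells on day 7, about a day after round cells first appear. With this protocol, double-positive cells are present mainly on days 6–7 and cannot be detected by day 9. Round cells increase until day 18 but become nearly all erythroid, so waiting for them risks leaving no input for the comparison.

Start by retaining floating cells at the day 6 change and pooling them with the dissociated adherent layer at harvest. Try sorting live double-positive cells, then seed equal numbers into each mixture. Add wells if you are short.

Success is not guaranteed. Day 7 does supply colony-forming cells, but unsorted harvests give mainly small erythroid colonies and only a few macrophage or mixed ones. Yield and potency after sorting are not established, and the timing is apparently known for just one line. Check yours with replicate viable double-positive counts daily on days 5–9 and on your intended late day. Unless those favour another day, harvest on day 7 and pilot one mixture before running all three.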